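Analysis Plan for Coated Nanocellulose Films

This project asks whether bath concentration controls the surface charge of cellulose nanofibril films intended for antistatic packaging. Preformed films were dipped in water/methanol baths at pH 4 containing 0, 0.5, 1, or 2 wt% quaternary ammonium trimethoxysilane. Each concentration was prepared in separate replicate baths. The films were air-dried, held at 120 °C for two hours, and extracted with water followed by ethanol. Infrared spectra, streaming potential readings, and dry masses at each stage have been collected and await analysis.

We will analyze these data as an ordinary concentration series. Treatment at pH 4 can leave cellulose essentially bare when washing precedes curing, probably because uncondensed silane leaves with the liquid. In that situation a flat response would say little about dose, and the remedy would be a day-long reaction near pH 8. These films were dried and heated before their first extraction, so the deposited silane was present throughout the cure. No alkaline series is needed.

1. We will treat each independently prepared bath as the experimental unit and average the films from it.
2. We will calculate percentage mass gain as 100 × (extracted mass − initial mass) / initial mass, using dry masses and subtracting the mean value for the silane-free films.
3. We will divide the blank-corrected gain after extraction by that before extraction to estimate the fraction retained. Gains within weighing error will be reported as unquantifiable.
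4. We will baseline-correct the spectra, integrate the alkyl band near 2850 cm⁻¹, and normalize it to a cellulose band clear of siloxane absorption. The band near 1467 cm⁻¹ will serve as supporting evidence.
5. We will convert streaming potentials to apparent zeta potentials and compare only readings taken at the same pH and ionic strength.
6. We will plot each outcome against bath concentration and report differences from the blank with 95% confidence intervals. We will not assume a straight line, because charge can level off while the coating continues to thicken.
7. We will select the lowest concentration whose zeta potential interval lies wholly above zero, provided that its spectra also show the coating. If none qualifies, we will report that outcome.

Our conclusions will concern a coating that survives these two solvents. The measurements do not establish covalent attachment, and antistatic performance will require its own resistivity measurements.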